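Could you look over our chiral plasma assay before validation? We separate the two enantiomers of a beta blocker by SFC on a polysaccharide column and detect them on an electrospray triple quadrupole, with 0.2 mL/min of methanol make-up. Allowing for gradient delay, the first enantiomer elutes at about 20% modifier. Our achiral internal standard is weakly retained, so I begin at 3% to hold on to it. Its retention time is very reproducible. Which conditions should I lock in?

I would try starting at 16%, a few points below what your first enantiomer needs. At present your standard probably reaches the source in mostly CO2, where electrospray can pulse even with make-up solvent. Its area can then jump between injections and disturb both reported concentrations. Reproducible retention tells you nothing about that.

1. Prepare one spiked plasma extract and inject it about six times from 3% and six times from 16%.
2. Calculate the relative standard deviations of the standard's area, each enantiomer's area and each ratio to the standard. Scatter confined to the early peak points to pulsing, particularly if its UV area, where measurable, holds steady.
3. Check that the enantiomers still separate from 16%. If their resolution depends on a low start, you cannot raise it that far.
4. Check that the standard clears the solvent front. If it does not, or if the ratios scatter more than the raw enantiomer areas, switch to the isotope-labelled drug.

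The evidence for a higher start is limited and some setups may never pulse, so let these injections decide.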